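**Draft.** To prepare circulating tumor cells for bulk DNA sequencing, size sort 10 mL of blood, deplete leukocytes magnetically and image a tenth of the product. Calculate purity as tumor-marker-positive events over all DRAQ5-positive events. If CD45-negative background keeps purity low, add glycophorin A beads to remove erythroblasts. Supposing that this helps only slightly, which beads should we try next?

**Comments.** Each proposed rescue pulls on a surface antigen. Contaminants that have shed their outer membrane offer no such handle, so they persist through every added depletion.

Bare nuclei are the likely example here. They sort by size alongside cells and contribute DNA, and they can be the leading background class, far ahead of erythroblasts. Further beads would risk tumor cell losses while leaving them behind. Identify the background before buying any:

1. Titrate fluorescent concanavalin A, which labels nuclear envelopes, on isolated nuclei and intact cells.
2. Stain an aliquot with it, DRAQ5, tumor markers, CD45/CD16, glycophorin A and CD41. This can classify over 90% of background.
3. Record lectin-positive events lacking all the antibody markers as bare nuclei, and confirm by brightfield.
4. Add beads only for an abundant intact lineage. If bare nuclei dominate, stop extending the antibody cocktail.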